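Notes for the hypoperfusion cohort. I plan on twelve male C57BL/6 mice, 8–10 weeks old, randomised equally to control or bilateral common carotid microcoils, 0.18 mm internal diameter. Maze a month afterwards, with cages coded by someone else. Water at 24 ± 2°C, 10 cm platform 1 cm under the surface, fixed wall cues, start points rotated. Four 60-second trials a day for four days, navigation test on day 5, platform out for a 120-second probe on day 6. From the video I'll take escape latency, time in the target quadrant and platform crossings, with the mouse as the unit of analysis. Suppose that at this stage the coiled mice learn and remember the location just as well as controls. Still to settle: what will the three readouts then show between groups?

What my camera records is a swimming path, so I need to ask whether the coils could change that path while leaving memory intact. Slower swimming would lengthen latency and reduce crossings, with less effect on quadrant time. But 0.18 mm coils produce moderate hypoperfusion that partly recovers over a month, with mainly white matter injury and generally preserved gross movement. Turning a 20-second escape into a 30-second one would require a one-third drop in speed, which I think unlikely. I can check speed and path length from the same videos.

Vision is the other candidate, because the carotids supply the eyes and the optic tract can be affected. Serious visual damage is much more a feature of complete carotid occlusion, however. These pigmented mice need only see large wall cues, and animals that learn the location equally well are evidently getting adequate spatial information. A visible-platform trial after the probe would identify an occasional exception.

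The 120-second probe may also dilute quadrant preference as mice give up on the empty site. That should affect both groups alike, and I can inspect the first 60 seconds separately.

I therefore expect no systematic group difference in any of the three readouts. Escape latency should fall similarly over training and be comparable on day 5, both groups should spend similarly more than the chance 25% of the probe in the target quadrant, and crossings should be similar, though noisiest. That would fit intact spatial reference memory without meaning that the coils had failed.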